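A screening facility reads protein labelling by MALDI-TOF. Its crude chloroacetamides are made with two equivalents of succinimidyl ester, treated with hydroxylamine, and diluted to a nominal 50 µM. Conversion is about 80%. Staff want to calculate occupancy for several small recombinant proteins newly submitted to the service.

Hydroxylamine is never removed here. Occupancy is labelled intensity divided by total protein intensity, so it becomes unmeasurable if hydroxylamine destroys the signal. Homologues cannot predict this. Therefore, compare each protein's absolute signal after full incubation with DMSO, hydroxylamine, and quenched and unquenched amine-free mixtures.

For sensitive proteins, omit quenching. Each product consumes one ester, leaving at most concentration × (equivalents − conversion), or 50 × (2 − 0.8) = 60 µM. Because that remainder can acylate protein, require mostly unmodified reagent-only controls, reject multiple labelling, and confirm hits with purified compounds.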